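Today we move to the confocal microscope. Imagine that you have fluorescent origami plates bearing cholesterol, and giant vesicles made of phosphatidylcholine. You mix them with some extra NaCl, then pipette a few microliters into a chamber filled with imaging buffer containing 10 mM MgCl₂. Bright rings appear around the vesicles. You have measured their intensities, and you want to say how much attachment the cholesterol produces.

Ask yourself what liquid surrounds those vesicles now. The extra sodium has dispersed into the chamber, and there is plenty of magnesium to link DNA phosphates to lipid headgroups. Even a plate with no cholesterol may make a ring.

So take magnesium out of every solution the plates will meet, and let concentrated sodium stabilize them. Exchange them into 50 mM HEPES, 500 mM NaCl, pH 7.6, using five washes in a 100 kDa spin filter, since dilution can leave millimolar magnesium. Use that buffer for the vesicle suspension and the chamber, matching the osmolarity inside the vesicles. Then compare background-subtracted ring intensities for plates with and without anchors.

The same logic governs a confirming gel, where the tank plays the part of the chamber. Cast it and run it without magnesium, and keep it cold.

The support for this recipe is qualitative and comes from gels, and experience elsewhere is uneven. Check by electron microscopy that your plates survive, and make sure that anchor-free plates leave the membrane dark.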